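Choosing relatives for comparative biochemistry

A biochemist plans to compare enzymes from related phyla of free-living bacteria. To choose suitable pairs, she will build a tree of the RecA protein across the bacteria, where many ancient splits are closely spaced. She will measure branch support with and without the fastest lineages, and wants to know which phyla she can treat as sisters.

An unexpected pairing needs evidence beyond RecA. In deep eukaryotic trees of the protein RPB1, slowly changing sequences can cluster with high support that outlasts the removal of fast lineages. The cause is not established, but a bacterial single-protein tree should be checked for the same behaviour.

Build trees from other genes in which the candidate phyla are not unusually slow, and inspect those genes for shared derived insertions or deletions. Treat a corroborated pair as sisters, even if both are slow. List any other surprising pair as unresolved by RecA.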